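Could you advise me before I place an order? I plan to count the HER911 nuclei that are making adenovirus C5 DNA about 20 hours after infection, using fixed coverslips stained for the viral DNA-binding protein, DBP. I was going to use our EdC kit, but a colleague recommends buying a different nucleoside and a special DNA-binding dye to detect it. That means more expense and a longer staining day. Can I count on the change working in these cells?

Yes, provided your colleague means 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine (AO-6MT). That pair labels replicating adenovirus C5 DNA in both HER911 and HEK293 cells. With your kit, you would get no useful viral signal in either line and would score replicating nuclei as negative, even though EdC performs well in A549 cells. The reason for the difference is still unsettled, but the replacement works regardless.

Here is the plan I would follow. Expose the infected cells to 50 µM VdU for the four hours beginning at 16 hours after infection, and withhold it from a matched coverslip. Fix and permeabilize both, then carry out your DBP staining. Make up 50 µM AO-6MT in PBS just before use and leave it on the fixed cells for 4 hours at 37°C. Count a nucleus as positive when its DBP compartments are clearly brighter in the dye channel than those on the matched coverslip.

Do not economize with XFD488-6MT or 5-TAMRA-6MT, because these conventional tetrazines fail where the intercalating dye succeeds. Order VdU and AO-6MT together.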